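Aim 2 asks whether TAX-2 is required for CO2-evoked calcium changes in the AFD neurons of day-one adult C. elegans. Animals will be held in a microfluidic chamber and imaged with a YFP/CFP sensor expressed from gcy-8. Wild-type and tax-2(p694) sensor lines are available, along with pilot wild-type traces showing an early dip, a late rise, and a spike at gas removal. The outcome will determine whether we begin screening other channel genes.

**Genotypes.** Requirement will be judged from the null tax-2(ot25), imaged alongside the existing lines with the same sensor. The promoter allele p694 cannot settle the question, because it enhances the late rise that the null lacks. Used alone, it could send us screening for a second channel to explain a phase that needs TAX-2. It will serve as a comparison at normal brightness.

**Strain construction.** The null lowers gcy-8 activity, so faint progeny will be retained and genotyped. Both alleles will be sequenced.

**Acquisition.** Baseline fluorescence will be measured in every line. Exposures will be extended for ot25, and each mutant will have wild-type controls at identical settings. Over several days, 10–20 animals per genotype will receive mock switches and three-minute pulses of 3% CO2 in 21% O2.

**Outcomes.** Each animal will contribute three values of (Rf − R0)/R0, calculated from mean YFP/CFP. The windows below will be adjusted on the pilot traces and then fixed.

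| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Final 30 s before onset | Final 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

Whole-pulse means will not be used, because the dip and rise offset each other. Overall maxima would reflect the spike, which is normally three to four times the rise.

**Interpretation.** A phase will be declared absent only where a change of wild-type size would exceed recording noise. Defects common to both alleles will carry the most weight. Neither allele is expected to remove the full response, and only components persisting in the null will justify a screen.

**Limits.** Differences between alleles have no established cause and may involve residual expression, other neurons, genetic background, or sensor level. They will be followed up by AFD-specific rescue, with the rescue promoter checked for dependence on tax-2.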